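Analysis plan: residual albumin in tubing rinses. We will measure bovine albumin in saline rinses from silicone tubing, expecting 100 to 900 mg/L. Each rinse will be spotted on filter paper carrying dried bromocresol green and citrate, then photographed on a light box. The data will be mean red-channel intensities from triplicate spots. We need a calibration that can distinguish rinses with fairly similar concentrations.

The citrate will be set to pH 5. Copying the conventional pH 4 recipe would give a red-channel calibration only a third to a half as steep, leaving similar rinses much closer in colour.

The reagent will be 2.5 mM bromocresol green in 10 mM citrate, dried onto the paper. The buffer will stay this weak because excess citrate costs signal. About a third of the slope is lost at 50 mM, and the response curves at 100 mM.

Saline standards of 0, 250, 500, 750 and 1000 mg/L will be spotted in triplicate and photographed with the rinses at fixed exposure. We will fit red intensity against concentration and calculate each unknown as (intensity − intercept) / slope. Rinses above 1000 mg/L will be diluted in saline and repeated.

Buffered samples can read falsely high, so any switch to a buffered rinse would require retuning citrate strength and pH in that liquid. All rinses in this study are plain saline, and all cards will be made at pH 5.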